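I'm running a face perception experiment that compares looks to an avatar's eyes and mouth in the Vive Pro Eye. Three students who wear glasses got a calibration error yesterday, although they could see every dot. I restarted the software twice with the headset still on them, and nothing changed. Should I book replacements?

Refit those students with the headset's bottom rubber flaps folded down, clear of its lenses. Glasses can shove the flaps over the tracker's infrared lights without hiding any dots, and restarting software cannot uncover them. Warm the headset first to limit fog, check that the frames leave the flaps down, and recalibrate with glasses on. The fix is informally established, but it generally works, so try it before replacing anyone. Glasses will still reduce accuracy and precision, so use known targets to verify that you can separate eyes from mouth.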